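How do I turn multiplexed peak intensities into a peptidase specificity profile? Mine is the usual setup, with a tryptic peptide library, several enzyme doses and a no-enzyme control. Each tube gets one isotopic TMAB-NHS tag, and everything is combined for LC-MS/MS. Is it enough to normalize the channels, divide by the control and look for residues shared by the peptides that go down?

No, because some peptides can go down without being cut. Impurities in these tags can put iodine on Tyr and His or a cyano group on Cys, shifting part of the peptide to another mass. Each tag comes from its own preparation, so the amount shifted can vary by channel. That imitates cleavage in an enzyme tube and masks it in the control. Scaling a whole channel cannot repair losses confined to certain residues.

Here is what to do instead.

1. Look for the side products. Alongside N-terminal and Lys TMAB, specify variable iodination of Tyr and His (+125.897 Da for one iodine, +251.793 Da for two), cyanylation of Cys (+24.995 Da) and oxidation of Met. Let C-termini be nontryptic to catch cleavage products.
2. Inspect the hits. Tags should account for the free amines, charges should make sense, and b or y ions should explain most large fragment peaks.
3. Drop every peptide with Cys, Tyr or His anywhere in it, whether it falls, rises or stays flat. This matters more than anything else here. The unmodified version must go because it is what the side reaction consumes, and failing to find a modified partner does not clear it. Losing roughly half of a tryptic library is normal.
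4. Compute 1 − enzyme/control from the surviving intensities. Reasonable cutoffs at your highest dose are 20–60% for weak substrates and 60% upward for good ones. Insist on a dose trend, and handle accumulating products on their own.
5. Shuffle the tag assignments when you replicate. An effect that sticks to one tag regardless of dose is an artifact.

The evidence does not establish that every lot misbehaves. Test yours by tagging identical untreated samples in all channels and seeing whether the dropped peptides scatter more than the others. Keep filtering unless the channels come out equal with next to no side products.

Your profile will say nothing for or against Cys, Tyr and His, so mark them as untested. If you need them, go label-free or assay synthetic peptides.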